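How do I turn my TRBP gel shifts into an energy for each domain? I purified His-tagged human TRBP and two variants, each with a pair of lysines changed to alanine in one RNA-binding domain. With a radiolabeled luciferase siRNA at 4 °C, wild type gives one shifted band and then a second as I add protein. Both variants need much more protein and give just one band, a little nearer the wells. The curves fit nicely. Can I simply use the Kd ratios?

Measure the size of each complex at several protein concentrations before using those ratios. Disabling one TRBP domain can enlarge the complex even as binding weakens, apparently through multimerization. Your substitutions barely change the protein's mass, so those high bands may hold several copies. Domains left without RNA might stick to each other, though that explanation is unproven.

Start with all three proteins side by side, covering subnanomolar to micromolar concentrations against trace siRNA. Include low and high wild-type lanes so that both of its complexes serve as landmarks.

Next comes the part that matters most. A band can also slow down because of charge or shape, so put the binding reactions through gel filtration, with protein below, near and above each variant's midpoint. Follow the RNA by counting and the TRBP by immunoblotting. A peak that stays put suggests a defined species, while one that elutes progressively earlier points to multimers.

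Inject siRNA by itself too, since a 14 kDa duplex can pass for a protein of over 20 kDa. Inject each protein by itself to see whether it assembles without RNA. The column gives only rough copy numbers, so turn to light scattering if they are unclear.

Then add increasing cold siRNA to preformed complexes. If a band steps down to a faster one, extra protein is probably redistributing. If it goes straight to free probe, you could have either a 1:1 complex or a stable oligomer.

Where stoichiometries match, use ΔΔG = RT ln[Kd(mutant)/Kd(wild type)], with RT = 0.55 kcal/mol at your temperature. Where they differ, publish apparent Kd values beside the sizes. Don't treat them as upper or lower limits, because avidity and protein sequestration push in opposite directions. Cross-check with isolated domains or deletions that you have shown to be monomeric. Test both variants yourself, since the tag, preparation and buffer may matter.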